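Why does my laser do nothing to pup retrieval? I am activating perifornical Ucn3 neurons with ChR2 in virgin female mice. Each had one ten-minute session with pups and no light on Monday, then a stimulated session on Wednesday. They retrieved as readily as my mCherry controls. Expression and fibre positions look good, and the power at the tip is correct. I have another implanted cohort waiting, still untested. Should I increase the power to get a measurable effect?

Change the order first. Monday may have taught them to parent, and after even one unstimulated introduction, Ucn3 activation can fail to suppress care. Keep the next cohort away from pups until testing, then give five-minute sessions with the laser ON, OFF and ON, a day apart. Handle and illuminate mCherry controls identically. Analyse the group-by-session interaction, and do not quit after a dull first day, because the deficit should emerge mainly in the last session. Evidence for this explanation is modest, so include an OFF-first group if you can spare animals.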